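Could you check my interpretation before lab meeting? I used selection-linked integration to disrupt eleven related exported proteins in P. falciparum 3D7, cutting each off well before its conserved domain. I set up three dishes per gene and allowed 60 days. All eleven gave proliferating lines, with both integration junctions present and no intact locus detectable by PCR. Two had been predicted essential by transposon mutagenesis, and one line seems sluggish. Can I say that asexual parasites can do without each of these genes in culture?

Yes, you can. Screens like this become hard to interpret when a target yields no integrants, because an uncooperative construct and a lethal disruption both leave an empty dish. You recovered a verified mutant for every target, so you have no such outcome to explain and no need to build conditional lines for this claim.

Go ahead with the ordinary write-up.

1. List all eleven as "Dispensable in vitro", giving targeted disruption as the evidence.
2. Show the junction and intact-locus PCRs, with a diagram of where each protein is truncated.
3. Measure growth alongside the parental line, starting from synchronised cultures at matched parasitaemia. Give the sluggish line's result as a separate fitness measurement. It still proliferates, so its label stands.
4. Put the transposon predictions beside your results. Living, genotyped mutants outweigh the two predictions that disagree.

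At the meeting, make clear that you removed one gene at a time under your culture conditions. These proteins could still matter in a host, in other stages, or when several are lost together.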